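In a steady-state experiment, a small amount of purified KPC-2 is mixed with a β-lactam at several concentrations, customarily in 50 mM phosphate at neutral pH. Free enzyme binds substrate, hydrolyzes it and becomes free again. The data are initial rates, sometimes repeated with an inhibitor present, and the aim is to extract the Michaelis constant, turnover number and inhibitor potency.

Count the enzyme bound to phosphate, P, which competes with substrate (Ki about 7 mM). Free, phosphate-bound and substrate-engaged enzyme occur in the ratio 1 : [P]/Ki : [S]/Km. Only the last yields product, so

v = Vmax[S]/(Km(1 + [P]/Ki) + [S]).

This remains a hyperbola, but 50 mM phosphate predicts an eightfold larger apparent Km. Competition also raises IC50 values severalfold. Therefore, assay in 10 mM HEPES with 150 mM NaCl. To detect interference, vary buffer from 10 to 100 mM at fixed pH and ionic strength, and look for Km rising at constant Vmax.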